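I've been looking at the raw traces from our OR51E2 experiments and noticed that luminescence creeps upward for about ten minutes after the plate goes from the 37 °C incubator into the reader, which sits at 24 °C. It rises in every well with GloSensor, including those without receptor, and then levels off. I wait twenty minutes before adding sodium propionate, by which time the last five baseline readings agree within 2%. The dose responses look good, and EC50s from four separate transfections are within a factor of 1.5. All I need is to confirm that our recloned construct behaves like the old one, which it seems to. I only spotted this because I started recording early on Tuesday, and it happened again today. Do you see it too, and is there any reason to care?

There's no reason to worry. I don't have bench observations of my own, but this is well-known GloSensor behavior: its light output is higher at room temperature than at 37 °C, so the baseline climbs as the plate cools. Ten minutes is a reasonable time for that, and a rise that also appears without receptor and then levels off is just what you'd expect. It was almost certainly happening before Tuesday, during the time you weren't recording.

Your twenty-minute wait already takes care of it. With the last five readings within 2%, the baseline is stable before the propionate goes in. Keep normalizing to those readings, and write the wait and reader temperature into the protocol so that nobody later trims the step to save time.

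EC50s within a factor of 1.5 across four transfections are good agreement for this assay. Provided those values and the response sizes are in line with the old construct, as they seem to be, I'd call the reclone confirmed and start using it.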